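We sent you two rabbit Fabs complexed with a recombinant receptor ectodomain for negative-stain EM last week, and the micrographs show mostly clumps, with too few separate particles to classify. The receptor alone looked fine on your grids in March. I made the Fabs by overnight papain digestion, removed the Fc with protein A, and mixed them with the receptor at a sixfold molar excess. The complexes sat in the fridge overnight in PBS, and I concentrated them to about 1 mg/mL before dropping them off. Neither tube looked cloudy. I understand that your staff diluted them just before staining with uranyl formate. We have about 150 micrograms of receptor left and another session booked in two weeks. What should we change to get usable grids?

I'd purify both the Fabs and the complexes by size exclusion, then stain immediately without concentrating. My best bet is aggregated or overdigested Fab, made worse by concentration. Clear tubes don't exclude that. Papain also passes through protein A and, unless quenched, could have damaged the receptor overnight.

1. Run leftover Fabs and complexes beside untouched receptor on reducing and nonreducing gels. Receptor fragments suggest proteolysis, while nonreduced Fab species around 100 or 150 kDa suggest bivalent material that could crosslink an oligomeric receptor.

2. Remake the Fabs with immobilized papain, choosing the shortest adequate digestion from a two to six hour pilot. With soluble papain, quench with iodoacetamide in excess over the cysteine. Follow with protein A and size exclusion.

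3. Mix 25 micrograms of receptor with a twofold to threefold molar excess of Fab per site for 30 to 60 minutes. Doing both complexes leaves you 100 micrograms.

4. Use a small analytical sizing column in Tris or HEPES saline, since residual phosphate precipitates uranyl stain and can itself produce clumps.

5. Bring fresh peak fractions for staining at 10 to 20 micrograms per mL, plus receptor and each Fab alone as controls.

Try a pilot next week. If column recovery is poor, mix a few micrograms of receptor with a slight excess of clean Fab, dilute, and stain directly.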